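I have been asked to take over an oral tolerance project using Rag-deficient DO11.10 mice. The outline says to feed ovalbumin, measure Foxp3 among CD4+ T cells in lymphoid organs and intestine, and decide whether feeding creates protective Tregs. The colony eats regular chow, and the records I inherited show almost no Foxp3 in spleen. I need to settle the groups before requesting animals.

I should begin by measuring untreated mice in every tissue I plan to analyze. Those spleen records cannot speak for the intestine. Even with no thymic Tregs, the lamina propria and small intestinal epithelium can hold a higher Foxp3+ fraction than in wild type. Normal lamina propria runs around 10–30%, so assuming under 1% could put me off more than tenfold. Cross-reactive food or microbial antigen is the likely driver.

Next comes diet. I'll raise groups on chow and on purified casein diet, ideally from before weaning, expecting the latter to shrink the background but leave some. Each ovalbumin group gets a control eating the same base diet.

I'll record absolute numbers beside percentages, since a large share of a sparse population may be very few cells.

For origin, I'll look directly at the thymus. Helios, Neuropilin-1 and Treg-specific demethylation could all make these gut cells seem thymic. CD101 tends to mark most of them, but also about a quarter of ordinary Tregs, so it is only a supporting clue.

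If feeding raises the count, I still won't know whether cells converted or residents multiplied. I can deplete residents through a Foxp3-driven diphtheria toxin receptor, verifying their loss before feeding, or transfer sorted naive Foxp3-negative cells into congenic hosts.

Protection needs its own test, such as an ovalbumin skin challenge in fed and unfed mice. I shouldn't expect background Tregs to prevent inflammation, whereas the more numerous, more activated cells that follow feeding can.

Should untreated gut stain positive, I won't dismiss it as an artifact before checking for the transgenic receptor, absence from thymus and a drop on purified diet.

The evidence is slim, the antigen is unidentified, and results elsewhere are inconsistent. Our chow and microbiota may behave differently, so the untreated pilot goes first.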